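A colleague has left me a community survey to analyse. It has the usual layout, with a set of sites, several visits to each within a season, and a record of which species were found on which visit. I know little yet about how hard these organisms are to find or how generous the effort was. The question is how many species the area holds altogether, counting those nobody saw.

What do I need before trusting a total? I can get one by padding the table with all-zero species and summing the inclusion indicators of a multispecies occupancy model. But accepting or rejecting it on R-hat alone could lead me to discard an excellent survey or believe a poor one.

I need the chance of overlooking a species: [1 − ψ(1 − (1 − p)^J)]^S, for S sites, J visits, occupancy ψ and detectability p. A preliminary fit will supply community distributions to average it over.

Should that come out tiny, I'm in the awkward case for JAGS with a Beta(0.001, 1) inclusion prior. The indicators can mix so sluggishly that richness R-hat tops 1.5 or is infinite, even after very long runs. My job then is to initialize the indicators differently across chains, view the richness traces individually, check the hyperparameters apart from richness, and write down any lasting stickiness.

Should it exceed roughly 15–20%, the chains will probably agree, yet the estimate will be diffuse and often too high. I'd claim only that species may remain unfound. With another sampler, I'd check the traces afresh before assuming this pattern.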